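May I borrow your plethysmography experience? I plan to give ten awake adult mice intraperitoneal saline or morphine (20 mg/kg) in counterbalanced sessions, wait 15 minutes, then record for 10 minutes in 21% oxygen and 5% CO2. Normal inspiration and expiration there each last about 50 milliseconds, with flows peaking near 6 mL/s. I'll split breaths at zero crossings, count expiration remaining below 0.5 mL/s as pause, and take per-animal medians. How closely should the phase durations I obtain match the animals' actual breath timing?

They should match closely, to within roughly a few milliseconds for normal breaths, assuming your sampling and chamber response are fast enough to resolve them.

Zero crossings mark the reversals of flow, and with peaks near 6 mL/s those crossings are steep and well defined. The part I'd think about is whether your threshold turns the ordinary end of expiration into a pause. But 0.5 mL/s is only about 8% of peak flow. If I treat expiration as a 50 millisecond half sine wave, its tail spends roughly 1.3 milliseconds below that level. A more gradual tail might take a few milliseconds, but mice breathing ten times a second in CO2 go almost straight into the next breath. That is a sliver of the cycle.

Morphine will lower the flows and lengthen that sliver somewhat, though a prolonged stretch below threshold would then reflect real near-cessation of airflow. Ten minutes also gives you thousands of breaths, so occasional sniffs or movements will barely shift the medians. I'd use the definitions as planned.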